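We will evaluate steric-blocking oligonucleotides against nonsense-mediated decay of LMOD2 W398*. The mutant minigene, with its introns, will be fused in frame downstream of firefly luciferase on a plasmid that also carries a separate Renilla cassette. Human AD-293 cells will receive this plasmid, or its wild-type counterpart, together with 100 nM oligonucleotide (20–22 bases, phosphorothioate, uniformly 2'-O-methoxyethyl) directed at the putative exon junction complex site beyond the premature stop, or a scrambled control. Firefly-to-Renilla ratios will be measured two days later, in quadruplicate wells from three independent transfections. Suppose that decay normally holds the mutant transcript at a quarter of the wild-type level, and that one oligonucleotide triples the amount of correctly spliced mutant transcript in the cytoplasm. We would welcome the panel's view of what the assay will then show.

The effective oligonucleotide should raise the mutant's firefly-to-Renilla ratio roughly threefold over the scrambled control. If the truncated and full-length fusions have similar stability and activity, this will be a rise from about 25% to about 75% of the wild-type value. The wild-type reporter should change little.

Firefly luciferase lies upstream of the premature stop, so every ribosome that reaches that stop has already made the complete enzyme. No readthrough is needed, and light output should follow the amount of translatable cytoplasmic transcript. The Renilla cassette makes a separate message that is not targeted, and its presence on the same plasmid corrects well for transfection efficiency.

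The main question is whether an oligonucleotide that stays bound could preserve the transcript while preventing its translation. That is unlikely here. Its site lies beyond the premature stop, so it is outside the path of scanning and elongating ribosomes on the mutant message. On the wild-type message the site is within coding sequence, where elongating ribosomes generally displace oligonucleotides of this kind. Uniform 2'-O-methoxyethyl chemistry does not recruit RNase H, and the stipulated increase is in correctly spliced RNA, so neither cleavage nor altered splicing undermines the prediction.

Truncation could change the fusion protein's half-life or specific activity, which would shift the percentages relative to wild type. However, the mutant makes the same protein with either oligonucleotide, so this factor cancels in the fold change. Because plasmid and oligonucleotide are delivered together, two days is ample for protein levels to reflect the rescue.

A threefold effect should be readily detected with this replication, treating the three transfections as the independent units. The assay is suitable for ranking the candidates, and a positive result will represent increased expression of the truncated LMOD2 fusion.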